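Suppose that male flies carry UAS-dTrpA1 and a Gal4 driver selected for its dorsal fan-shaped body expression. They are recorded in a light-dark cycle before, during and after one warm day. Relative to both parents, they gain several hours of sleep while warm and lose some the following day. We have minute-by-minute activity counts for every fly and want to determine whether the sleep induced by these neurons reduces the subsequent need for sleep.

A hasty answer would count the loss as repayment of the gain, although the two may come from different cells. The remedy follows from what each recording contains.

Sleep on any day reflects baseline, shared influences such as temperature, and activation of the driver's cells. For either phase, we remove the first two by calculating:

E = (experimental sleep − its baseline) − (control sleep − its baseline).

However, many brain drivers also label the ventral nerve cord. As simple bookkeeping, write E = B + C, where B remains without cord expression and C depends on it. Homeostasis after brain-induced sleep predicts a positive B during activation and a negative B afterwards. Yet the same trace appears if recovery has B = 0 and a negative C. Parental controls, video and arousal tests cannot separate these terms.

We therefore need a second measurement with C removed. Cross the driver to UAS-dTrpA1 with and without tsh-Gal80, and include driver-only and effector-only controls in both conditions. Image GFP in brain and cord at identical settings to verify that cord signal disappears and the target remains. Targets expressing tsh cannot be tested this way.

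Run all genotypes together, retaining males and the light-dark cycle, through baseline at 22°C, 24 hours at 29°C and a full recovery day. Then, separately for each phase:

B = E with Gal80, and C = E without Gal80 − E with Gal80.

Test C itself against zero, since lost significance does not establish a difference.

If induction persists and the drop vanishes, the drop requires tsh-expressing cells, probably in the cord, and should not be called homeostatic. Induction must be comparable, because a smaller gain could shrink a true rebound. If both persist, homeostasis remains unproven but possible. If both vanish, neither belongs to the target alone.

B names no brain region, so also activate drivers sharing only the off-target expression, and confirm sleep by video and arousal tests. Support for this dissociation is thin, so measure C for each driver.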